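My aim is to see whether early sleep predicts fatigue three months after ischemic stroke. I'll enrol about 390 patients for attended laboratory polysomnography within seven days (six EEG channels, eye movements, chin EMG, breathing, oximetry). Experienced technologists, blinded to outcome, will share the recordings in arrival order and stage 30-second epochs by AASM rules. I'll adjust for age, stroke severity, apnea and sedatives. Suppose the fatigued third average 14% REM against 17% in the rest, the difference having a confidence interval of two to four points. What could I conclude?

The difference is three percentage points of REM between about 130 fatigued patients and 260 others. For six hours of sleep, that is roughly eleven minutes, and the interval lies well clear of zero.

Staging is a human judgment, so could the technologists have produced a gap of that size? Two scorers can differ by a few points on one recording. To create a group difference, however, those who score less REM would have to receive a disproportionate share of the patients who later become fatigued. Recordings are shared in arrival order and scored blind to outcome, so each person's habits should fall about equally on both groups. Even if half the scorers ran three points low, and their share of the two groups differed by ten percentage points by chance, the gap would move by only about 0.3 points. REM is also among the more consistently scored stages when eye movements and chin EMG are available. The remaining disagreement adds scatter, which is already reflected in the confidence interval, and tends to weaken REM as a predictor. Scorer differences therefore do not explain this result.

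Taking the interval as coming from the planned adjusted analysis, the association also holds after accounting for age, stroke severity, apnea and sedatives. It describes group averages, and individual values will overlap considerably, so it does not establish a useful bedside cutoff or that increasing REM would prevent fatigue.

I could conclude that a lower proportion of REM sleep in the first week after ischemic stroke is associated with fatigue at three months, independently of those four factors. Patients who go on to be fatigued spend about three percentage points less of their sleep in REM, with a plausible range of two to four.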